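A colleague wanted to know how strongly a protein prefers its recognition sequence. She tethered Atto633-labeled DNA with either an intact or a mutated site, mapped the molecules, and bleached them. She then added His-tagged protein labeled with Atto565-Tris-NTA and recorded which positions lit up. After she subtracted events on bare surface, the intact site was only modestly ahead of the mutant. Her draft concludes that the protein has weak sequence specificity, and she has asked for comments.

The conclusion is premature, because both templates still carry what is left of the mapping dye. Atto633 has been reported to attract Atto565-Tris-NTA. Such contacts occur exactly at DNA positions, so bare surface cannot reveal them, and bleaching leaves an attached product that may still stick.

If a fraction p of templates truly binds and a fraction a independently shows false events, she observes p + (1 − p)a. The weaker template gains more, which shrinks the apparent preference. I would repeat the experiment with the dye physically removed.

1. Remake both templates with a restriction site, such as NdeI, about six bases from the labeled primer's 5′ end. Keep biotin on the other primer.
2. Verify that each is cut once, leaving the entire footprint and its flanks tethered.
3. Choose the enzyme amount and time by following spot loss to a plateau beside a no-enzyme control. Stain a spare digested chamber to confirm that the DNA remains.
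4. Load and map the templates one after the other in the same field, including fiducial beads and bleaching as little as possible.
5. Digest in the dark without moving the stage, then wash out enzyme, fragments, and buffer.
6. Reimage, correct drift, and reject any spot that is still fluorescent.
7. Begin recording, inject protein, and score the saved positions within a radius based on measured registration offsets.

The dye interaction is known only qualitatively, on a polystyrene-coated surface, and its survival after bleaching is unproven. She can measure it by comparing cut and uncut mutant DNA, using labeled protein and free label separately. If cutting changes nothing, later runs can omit it. If the two templates still bind similarly with the dye gone, her conclusion may well be right, since some proteins do discriminate poorly.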